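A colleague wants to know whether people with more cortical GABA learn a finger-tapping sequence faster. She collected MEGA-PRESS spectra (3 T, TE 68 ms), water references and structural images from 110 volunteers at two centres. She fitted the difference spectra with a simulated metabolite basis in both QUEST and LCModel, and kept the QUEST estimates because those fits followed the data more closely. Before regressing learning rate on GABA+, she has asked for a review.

First plot the fitted GABA component by itself and see whether it reaches across 3.2 ppm. For each program and scanner vendor, overlay it on the group-mean data, other components, baseline and residual.

Macromolecules make up about half the 3.0 ppm peak, and a feature of uncertain origin sits at 3.2 ppm. Her basis describes neither, so a close fit may mean that GABA has widened to cover both. Such estimates probably run high and follow individual differences less well, which could hide a real relationship with learning. Also distrust a baseline that rises under 3.0 ppm, since it probably removes GABA+. If she cannot refit, she should use a fit with neither fault, even if it leaves obvious residual peaks.

Otherwise, she should continue as follows.

1. Add a macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons. Keep the baseline stiff and report the Gaussian plus GABA. Expect a modest gain, and inspect the overlay again, because the new component can also spread.
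2. Take each method's water-referenced estimates without tissue correction. Multiply those from each centre by the global median divided by that method's median at that centre.
3. Rank-correlate them with voxel grey matter fraction, excluding bivariate outliers. Grey matter holds more GABA than white, so sound estimates should rise with it.
4. Bootstrap the volunteers to compare these correlations, and distrust a clearly weaker method. This is only a proxy for accuracy, with each correlation uncertain by nearly ±0.2 here. If tissue fractions barely vary, let the overlays decide.

The widening explanation is inferred from fit shapes, mostly under default settings, so her own plots matter. She should settle the model on these grounds before running the learning regression.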